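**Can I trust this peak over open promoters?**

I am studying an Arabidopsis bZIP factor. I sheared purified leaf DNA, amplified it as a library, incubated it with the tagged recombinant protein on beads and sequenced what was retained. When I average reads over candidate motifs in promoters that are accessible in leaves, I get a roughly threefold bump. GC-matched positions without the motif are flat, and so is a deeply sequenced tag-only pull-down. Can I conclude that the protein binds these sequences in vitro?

Yes, that reading is sound. Bumps over open promoters are suspect when the starting material is chromatin, because accessible regions can release extra DNA before the pull-down begins. You sheared purified DNA and then amplified it, so no nucleosomes remained to favor those promoters. Their accessibility in leaves cannot produce your peak, and a chromatin input would correct nothing here.

Call peaks against the tag-only library as usual, and check that the summits center on the motif. Report the result as binding in vitro, leaving occupancy in the plant as a separate question.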